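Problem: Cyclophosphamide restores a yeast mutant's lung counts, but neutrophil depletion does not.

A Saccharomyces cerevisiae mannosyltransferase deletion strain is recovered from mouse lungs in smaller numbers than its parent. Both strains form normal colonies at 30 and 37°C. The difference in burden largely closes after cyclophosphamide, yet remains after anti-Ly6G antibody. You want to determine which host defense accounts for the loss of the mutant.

Possible cause: The mutant may not tolerate the nightly rise in mouse core temperature to almost 38°C. Cyclophosphamide can cool mice by around 1°C, relieving a defect that a 37°C plate never reveals.

What to do:

1. Test parent, mutant and complemented strains at 30, 36, 37, 38 and 39°C, verified to ±0.2°C. Use liquid cultures and agar spots, since severity can differ.
2. Calculate the mutant-to-parent growth rate ratio over at least three independent runs. Narrow down any drop in half-degree steps and confirm that complementation removes it.
3. Follow core temperature day and night in every group, starting before dosing. Suspect cooling if the ratio is poorer at untreated temperatures.
4. Warm drug-treated mice until their core readings match controls. If the mutant falls behind again, a thermal cause is supported. Continued rescue supports immunity or another action of the drug.
5. Verify that the antibody removed neutrophils without shifting temperature.

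Caution: Incomplete depletion or compensation by other cells can conceal immune control. The cooling explanation has thin, indirect support, which makes your own warming control valuable.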